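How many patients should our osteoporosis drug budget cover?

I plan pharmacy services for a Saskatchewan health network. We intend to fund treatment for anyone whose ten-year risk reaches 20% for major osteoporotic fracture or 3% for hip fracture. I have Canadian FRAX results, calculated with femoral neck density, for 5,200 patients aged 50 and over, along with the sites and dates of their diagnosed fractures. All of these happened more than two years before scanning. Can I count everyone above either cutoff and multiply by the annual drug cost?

Best answer: Scale up the scores of patients with a clinical vertebral fracture or several fractures before you count anyone. FRAX takes prior fracture as a yes or no, ignoring site and number, and it runs low for these patients even with bone density included. Your budget would miss those it leaves just under a cutoff.

First, tally each patient's distinct, clinically diagnosed low-trauma fractures, leaving out the skull, neck, hands, ankles and feet. Mark the vertebral ones. Confirm that FRAX was run with prior fracture set to "yes" wherever the tally is at least one.

Then use the first rule that fits:

- With two or more fractures at any qualifying sites, multiply major fracture probability by 1.3 and hip probability by 1.7. Use the 1.3 only once, even if one was vertebral.
- With a single clinical vertebral fracture, multiply major fracture probability by 1.3 and keep the hip value.
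- With a single hip fracture, a single other fracture or none, keep both values.

Now apply your cutoffs and cost the result. A patient with old wrist and humerus fractures who scored 17% and 2.2% moves to 22.1% and 3.7%, and so joins your funded group.

Present the unadjusted budget too, as a sensitivity analysis. The factors rest mainly on referred women and lack external validation. The 1.7 is imprecise, and the excess after exactly two fractures may be smaller. They aren't established for other countries' models, scores without bone density or silent vertebral fractures seen only on imaging. Fractures within two years need a separate recency adjustment.

If you have follow-up records, divide observed ten-year cumulative incidence, with death as a competing risk, by mean predicted probability in each history group. Do this in a random two-thirds of patients, adopt the ratios whose confidence intervals exclude one, and check that adjusted ratios are near one in the rest.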